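Any pass-or-fail screen can be blind to a whole class of real positives, if it asks for something they needn't have. Cells engineered to express the clock repressor CRY1 illustrate this. Working clones can contain less total CRY1 than unmodified cells, possibly because of feedback, so selecting for an increase loses them. Measuring repression of its targets gives independent evidence.

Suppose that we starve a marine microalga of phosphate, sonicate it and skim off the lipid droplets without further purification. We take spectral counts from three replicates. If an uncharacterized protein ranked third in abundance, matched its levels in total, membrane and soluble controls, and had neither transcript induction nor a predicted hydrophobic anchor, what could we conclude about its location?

Its location would remain open. Calling it a contaminant for lacking enrichment would be like rejecting a clone for lacking extra protein. In crude droplets from starved algae, a proven coat protein can have just such flat ratios, perhaps from contaminant dilution and droplet carryover. Evidence is sparse, so for this species treat that as a possibility. Unlike target repression, abundance only nominates a candidate, and imaging must decide.

1. Confirm intact droplets by staining, and check that any known coat protein is abundant.
2. Do not reject the preparation or derive a cutoff from that marker's ratio.
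3. Retain the top 10% by length-normalized counts, apart from obvious contaminants, whatever their induction or anchors.
4. Tag this protein early, in its own species if possible, and look for colocalization with a neutral lipid stain.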